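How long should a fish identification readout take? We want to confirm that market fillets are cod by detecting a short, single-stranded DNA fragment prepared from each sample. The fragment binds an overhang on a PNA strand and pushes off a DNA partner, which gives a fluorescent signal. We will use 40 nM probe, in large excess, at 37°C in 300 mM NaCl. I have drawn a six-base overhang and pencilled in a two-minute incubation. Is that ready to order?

Six bases and two minutes would be the usual choice for all-DNA probes, which level off near 10⁶ M⁻¹s⁻¹, but it will leave your reaction far from finished. Displacing DNA from PNA is much slower, probably because strong PNA–DNA pairs must break. The rate keeps climbing through ten overhang bases, and even there it only approaches 10⁵ M⁻¹s⁻¹. Order ten bases. Time to 90% signal is about 2.3/(k × probe concentration), so at 40 nM expect ten minutes optimistically, or half an hour if threefold slower. Sequences vary, so time a pure fragment first.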